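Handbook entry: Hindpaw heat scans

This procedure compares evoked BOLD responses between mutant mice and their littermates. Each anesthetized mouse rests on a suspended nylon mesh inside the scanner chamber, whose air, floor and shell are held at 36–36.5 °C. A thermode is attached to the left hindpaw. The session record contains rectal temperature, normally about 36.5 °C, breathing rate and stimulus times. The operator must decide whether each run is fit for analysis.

A normal rectal reading can conceal noxious belly heat when a hot floor has to replace, through a small contact patch, what a mouse loses to cool air. Here the animal lies on mesh in surroundings at about core temperature. Nothing supporting it is hot enough to create such a patch, so routine monitoring applies.

1. Wait for rectal temperature to settle within 0.5 °C of target, because mice often cool during induction.
2. Confirm that breathing is steady, because changes in anesthetic depth alter BOLD responses.
3. Seat the thermode flat and note the temperature delivered at the paw, which can fall below the set value.
4. Run the same stimulus sequence for both genotypes, logging physiology throughout, so that differences in handling do not pass for effects of the mutation.
5. Accept runs that meet the usual physiology and motion limits. In this chamber, a stable rectal trace is reasonable evidence of proper warming.
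6. Report the chamber and rectal temperatures so that others can reproduce the conditions.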